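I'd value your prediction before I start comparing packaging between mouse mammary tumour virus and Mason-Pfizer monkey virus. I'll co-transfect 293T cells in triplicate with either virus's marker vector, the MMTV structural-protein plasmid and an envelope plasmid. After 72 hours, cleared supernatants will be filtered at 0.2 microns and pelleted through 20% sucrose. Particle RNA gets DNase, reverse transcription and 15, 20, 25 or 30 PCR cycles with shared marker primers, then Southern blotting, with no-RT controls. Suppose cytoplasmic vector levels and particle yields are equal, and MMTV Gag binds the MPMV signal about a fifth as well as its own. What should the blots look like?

My first thought is that 293T overexpression could push any abundant RNA into particles, whatever signal it carries. To erase the difference, that nonspecific uptake would have to rival signal-directed packaging. Gag still has to select the vector from a large excess of cellular RNA, however, and both vectors are equally abundant, so I expect a modest shared background. A vector lacking the packaging signal would measure it, which matters if the weaker band is to be claimed as specific recognition.

I also wonder whether PCR will hide the gap. With shared primers, a fivefold difference amounts to only about 2.3 cycles, so it could vanish at plateau. The series starting at 15 cycles should include at least one informative point before that.

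I therefore expect same-sized bands from both vectors, with MMTV stronger. At 15 cycles MMTV may be faint and MPMV barely detectable. Around 20, and perhaps 25, MPMV should be clearly present but roughly fivefold weaker, although binding needn't translate exactly into packaging. By 30 they may look nearly equal. The no-RT lanes should be blank, and I would compare intensities only where both signals are still rising.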